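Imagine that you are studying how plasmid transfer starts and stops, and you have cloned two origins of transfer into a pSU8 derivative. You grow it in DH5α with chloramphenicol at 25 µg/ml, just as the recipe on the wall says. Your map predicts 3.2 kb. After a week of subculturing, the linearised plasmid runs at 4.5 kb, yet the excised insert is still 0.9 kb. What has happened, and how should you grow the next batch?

We are trained to watch difficult inserts for deletions, so a healthy insert tempts us to carry on. But do the subtraction. Your backbone has gone from 2.3 to 3.6 kb, and that gain of 1.3 should make you think of IS10, which DH5α can carry unlisted.

Occasionally it hops in just ahead of cat. Its outward promoters probably give a burdened cell extra resistance, and your antibiotic then enriches that cell's descendants. The standard recipe is strong enough to do this. You establish the insertion by amplifying and sequencing across the cat promoter, where you look for the element and its 9 bp target duplication.

For the next batch, return to an unaffected clone and select at about ten micrograms per millilitre from the very first plate. Make sure that this stops the empty host, passage as little as possible, and keep sizing both fragments. The dose has not been widely tested, and many constructs never have this trouble, so let the gel tell you how yours behaves.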